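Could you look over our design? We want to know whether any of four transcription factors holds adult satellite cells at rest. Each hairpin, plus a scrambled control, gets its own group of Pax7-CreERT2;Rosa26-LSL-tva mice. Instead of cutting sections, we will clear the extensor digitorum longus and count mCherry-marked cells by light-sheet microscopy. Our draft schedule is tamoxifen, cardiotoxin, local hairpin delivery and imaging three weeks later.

The cardiotoxin is what catches my eye. It would activate satellite cells in all five groups, erasing the state you want to test. You may not need it, because although RCAS prefers dividing cells, repeated systemic dosing can reach a scorable number in intact muscle.

Put each U6-driven hairpin into RCASBP(A) with CMV-mCherry and concentrate the stocks. Wait three days after tamoxifen, then inject the tail vein on three successive days. Confirm in spare animals that fibers are dark at 72 hours. Three weeks after dosing ends, fix the muscles immediately and stain for laminin with Pax7 or MyoD.

With scrambled virus, expect Pax7 in more than 95% of marked single cells and MyoD in fewer than 5%. A hit raises the MyoD fraction and the ratio of marked fibers to marked single cells. That finding applies only to transduced cells.

This delivery has worked unevenly across labs, so first check that mCherry survives clearing and that enough Pax7+ cells carry it. Include TVA-negative animals for background and EdU during dosing to detect bias toward cycling cells.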